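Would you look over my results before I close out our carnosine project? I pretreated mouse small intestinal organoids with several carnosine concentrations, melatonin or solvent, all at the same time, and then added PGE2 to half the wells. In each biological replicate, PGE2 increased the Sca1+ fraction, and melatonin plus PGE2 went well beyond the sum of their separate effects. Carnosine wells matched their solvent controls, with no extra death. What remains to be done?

You can write it up. Enhancers can be overlooked when treatment starts after the early burst of YAP activity, around the first three days of culture, and a response to PGE2 alone would not reveal that. Here melatonin, given on the same schedule, potentiated PGE2, which shows that your cultures could still be enhanced. There is no reason to reschedule. Compute (carnosine with PGE2 − PGE2) − (carnosine − solvent) per replicate, plot the means and confidence intervals beside melatonin's, and state that carnosine produced no detectable enhancement over this concentration range.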